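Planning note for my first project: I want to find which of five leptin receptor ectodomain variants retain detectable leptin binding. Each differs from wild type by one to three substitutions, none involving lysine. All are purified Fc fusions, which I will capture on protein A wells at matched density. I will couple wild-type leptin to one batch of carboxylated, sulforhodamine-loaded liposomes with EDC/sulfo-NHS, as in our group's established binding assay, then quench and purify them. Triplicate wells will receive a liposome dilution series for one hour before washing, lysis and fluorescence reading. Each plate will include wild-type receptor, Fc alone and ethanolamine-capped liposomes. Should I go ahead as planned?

The first place binding could be lost is the coupling step. EDC/sulfo-NHS joins liposome carboxyl groups to leptin's amines, so some leptin molecules will be attached in orientations that hide the receptor-binding surface. However, this chemistry already works in the group's assay, and every variant sees the same batch of wild-type leptin. The receptors meet the liposomes only after quenching and purification, so their substitutions cannot alter coupling, whether or not they involve lysine. Purification also removes free leptin that would otherwise compete, and the wild-type wells will expose a failed batch.

On the plate, protein A holds each receptor through its Fc, away from the substitutions, and matched density removes unequal loading as an explanation for signal differences. Liposomes could stick to plastic, protein A or Fc, which the Fc-only wells measure, while ethanolamine-capped liposomes reveal adhesion that does not require leptin. A substitution might abolish binding by disrupting folding, but that variant would still correctly be scored as lacking detectable binding.

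During incubation and washing, each liposome can engage several receptors. This avidity may let a weakened variant look much like wild type, which would matter for ranking affinities. For detecting retained binding it is an advantage, since it helps weak interactions survive the washes. Any dye that leaks beforehand is washed away, reducing signal similarly across wells, and lysis relieves self-quenching in the liposomes that remain. The dilution series and the controls on each plate show whether that signal rises above background.

None of these risks is likely to distort the stated question of which variants retain detectable leptin binding in this assay. Go ahead as planned.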